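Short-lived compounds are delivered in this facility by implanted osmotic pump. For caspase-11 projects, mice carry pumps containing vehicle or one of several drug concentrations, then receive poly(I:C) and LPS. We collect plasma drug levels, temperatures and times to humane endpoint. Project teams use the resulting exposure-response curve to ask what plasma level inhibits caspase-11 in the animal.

1. Calibrate the challenge before varying drug exposure. At moderate LPS doses, primed mice may need TLR4 to die, so a TLR4 blocker can yield a convincing exposure-response curve.
2. Fit wild-type, *Tlr4*−/− and *Casp11*−/− mice with vehicle pumps to match the main experiment. Inject 10 mg/kg poly(I:C) intraperitoneally, followed at seven hours by ultrapure LPS. Dilute it in PBS, because the insulin in Opti-MEM promotes a TLR4-dependent hypoglycemic shock.
3. Try doses on either side of 25 mg/kg, which is only one colony's threshold. Keep the lowest at which mice without TLR4 regularly succumb, provided those without caspase-11 retain some protection. Otherwise, use another readout.
4. Accept a low plateau. A selective drug should at best equal concurrent *Casp11*−/− controls, of which perhaps a quarter will live. Reducing LPS to stretch the curve risks bringing back the ambiguity.
5. Continue monitoring beyond two days so that late deaths are counted.
6. Repeat the effective infusion and its vehicle control in *Tlr4*−/− mice. Benefit there cannot come from TLR4 blockade, although binding assays are still needed to distinguish caspase-11 from downstream targets.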